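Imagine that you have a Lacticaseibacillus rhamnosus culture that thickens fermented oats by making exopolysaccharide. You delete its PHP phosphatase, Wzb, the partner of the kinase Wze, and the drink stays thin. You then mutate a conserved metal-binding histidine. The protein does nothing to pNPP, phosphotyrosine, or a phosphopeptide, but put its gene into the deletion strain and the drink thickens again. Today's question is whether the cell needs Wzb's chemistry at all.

Two quite different proteins could give you these observations. One is truly dead and works as a scaffold. The other still dephosphorylates Wze, perhaps because contacts with the kinase prop up its damaged active site. Your three assays cannot separate them, since none contained Wze. A histidine mutant can even match wild type on its kinase at a late endpoint. That knowledge comes from a single enzyme in vitro and says nothing about normal speed, so you must look for yourself.

Make several mutants, above all an alanine at the catalytic arginine of motif III. Mix each with phosphorylated Wze at pH 8 with manganese, and wait two hours. Run wild type, EDTA, and no enzyme beside them. Now blot, divide phosphotyrosine by total Wze, and set the no-enzyme lane to one. Only a mutant that remains near one can answer our question.

Put that mutant into cells, and check that it folds and accumulates. If the drink stays thin, the chemistry probably matters. If it thickens while Wze remains hyperphosphorylated, you have evidence for a noncatalytic job.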